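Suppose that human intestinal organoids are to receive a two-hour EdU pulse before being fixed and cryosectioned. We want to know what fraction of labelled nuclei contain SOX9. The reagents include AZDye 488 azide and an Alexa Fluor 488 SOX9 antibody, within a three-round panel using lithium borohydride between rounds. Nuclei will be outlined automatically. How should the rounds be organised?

Whenever two measurements use one detector channel in turn, the second depends on removal of the first. Removal is easy to overestimate, because detection may require only a small, durable part of what was treated. Collagen IV, for example, remains prominent in mass spectra of tissue membranes dissolved with a collagen-digesting enzyme, probably because its resistant ends supply easily detected fragments.

Here the destructive step is borohydride, and the possible survivor is the dye clicked onto DNA. Since SOX9 is also nuclear, any surviving EdU signal would pass for convincing antibody staining, and too many replicating cells would be assigned to the SOX9 population.

In paraffin-embedded mouse tissue, EdU clicked with AZDye 488 remains strong after repeated borohydride treatment, for unknown reasons, even though similar dyes on antibodies bleach. Frozen organoids may behave likewise. To find out, click a spare section and image it before and after bleaching with identical settings.

Meanwhile, put SOX9 in the first round. Treat with 1 mg/mL lithium borohydride for 15 minutes and verify that the channel is dark. Then click, which prior borohydride does not noticeably hinder, and assign all subsequent markers to other channels.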